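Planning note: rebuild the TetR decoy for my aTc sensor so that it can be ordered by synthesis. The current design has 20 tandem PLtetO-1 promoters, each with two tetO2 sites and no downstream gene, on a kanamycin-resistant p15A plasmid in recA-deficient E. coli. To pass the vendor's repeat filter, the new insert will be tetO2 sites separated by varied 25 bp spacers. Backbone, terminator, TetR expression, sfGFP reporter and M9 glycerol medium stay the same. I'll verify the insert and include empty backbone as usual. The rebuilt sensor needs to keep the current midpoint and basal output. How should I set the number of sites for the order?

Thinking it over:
Twenty promoters with two operators each makes forty sites, which is my starting figure. At ten to fifteen plasmids per cell, that is around five hundred sites, approaching micromolar concentration and enough to hold a substantial TetR pool. Copying the number works only if each new site takes up as much repressor as an old one and the cells otherwise behave the same.

Spacing doesn't trouble me much. A 19 bp operator plus a 25 bp spacer leaves room for neighbouring dimers, and TetR does not rely on cooperation between them. Length is similarly unimportant, since forty units make about 1.8 kb against roughly 1.5 kb now. Repeats can shrink even without RecA, but varied spacers should reduce that, and I am already verifying the insert.

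What I am also removing, though, is two or three hundred strong promoters per cell. They need no downstream gene to fire. As aTc frees them, polymerase competes with TetR for overlapping DNA and transcribes through the operators downstream, which a terminator at the end cannot prevent. With just one polymerase engaged per promoter, the array could occupy a few hundred of the few thousand available in glycerol-grown cells. That is potentially enough to affect growth and reporter expression. These effects should be small under tight repression, but grow towards the midpoint, precisely where I need a match. Silent operators may hold TetR better, raising basal output and lowering the midpoint, while relief of the transcriptional burden could shift things further in ways I cannot calculate.

I think a noticeable mismatch at forty is a real risk, although I am unsure of its size. I will order arrays of twenty, thirty, forty and fifty sites together, with spacers screened for accidental promoters, and run their aTc curves beside the current decoy and empty backbone. The one I keep will be whichever best reproduces both the midpoint and the basal output, and my moderately confident guess is forty or somewhat fewer.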